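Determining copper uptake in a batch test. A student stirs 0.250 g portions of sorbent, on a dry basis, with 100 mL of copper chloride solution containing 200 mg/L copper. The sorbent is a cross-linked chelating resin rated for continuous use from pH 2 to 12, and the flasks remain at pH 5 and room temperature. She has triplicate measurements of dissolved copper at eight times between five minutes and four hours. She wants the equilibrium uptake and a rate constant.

Before treating uptake as a rising curve, consider whether the solid survives the test. A sorbent that transforms in solution can capture metal and later shed some. Copper uptake on ZIF-8, for instance, may finish a fifth to a quarter below its half-hour value, although reports are mixed and anyone using that framework should check by sampling through a full day.

Here the sorbent is a chelating resin working well within its rated range. It binds copper strongly and has no crystalline framework to collapse. That cause of release is absent, so the student can apply the usual analysis to the data she has.

First, convert each reading to uptake with q = (C₀ − Cₜ)V/m, where C₀ is the initial concentration, Cₜ the concentration at time t, V the volume and m the dry mass. Here V/m is 0.400 L/g. The copper supplied limits q to 80 mg/g, so any larger value signals an error.

Second, plot mean uptake against time, showing the scatter of the triplicates. Expect a rise that gradually flattens.

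Third, see whether the last several points agree within error. If they do, their mean is the equilibrium uptake. If they are still climbing, the last is a reasonable lower bound, and a longer run will locate the plateau.

Fourth, fit the pseudo-second-order equation, t/q = 1/(kqₑ²) + t/qₑ. On a plot of t/q against t, the equilibrium uptake qₑ is the reciprocal of the slope, and the rate constant k is the slope squared divided by the intercept. Confirm that the line is straight and that qₑ is close to the observed plateau.

Finally, report qₑ and k with their uncertainties, together with the dose, starting concentration, pH, temperature and contact time. The result describes this copper-to-resin ratio and should be compared with values obtained under similar conditions.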